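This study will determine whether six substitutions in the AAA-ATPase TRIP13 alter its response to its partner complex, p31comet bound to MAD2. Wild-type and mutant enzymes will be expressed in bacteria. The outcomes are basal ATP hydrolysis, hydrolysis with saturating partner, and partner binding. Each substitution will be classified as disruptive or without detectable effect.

Classification will require two purification conditions, because nucleotide history can create or mask a phenotype despite brief ATP preincubation. Every harvest, including wild type, will be divided before lysis and processed with either no added nucleotide or 1 mM ADP throughout. Final assay ADP will be equalised.

Mutants will be compared with wild type within each condition across independent preparations. Either classification will require agreement between conditions, and discordant mutants will be reported as purification-dependent. Because supporting evidence is narrow, neither condition will be presumed more physiological.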